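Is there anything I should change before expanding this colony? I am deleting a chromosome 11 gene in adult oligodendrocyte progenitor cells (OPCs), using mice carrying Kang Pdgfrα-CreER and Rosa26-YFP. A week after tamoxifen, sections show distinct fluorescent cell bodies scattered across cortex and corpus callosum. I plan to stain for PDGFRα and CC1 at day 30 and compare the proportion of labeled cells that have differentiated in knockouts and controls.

You can expand it as planned. Widespread fluorescence is a concern when the Kang driver is paired with Tau-mGFP, where seemingly nonspecific labeling can make individual cells impossible to identify. That pairing calls for tracing with the weaker Rivers driver.

Your reporter is Rosa26-YFP, with which Kang is specific to the OPC lineage. OPCs live throughout both regions, and this driver recombines roughly nine in ten, so plentiful labeled cells are expected. Keep the driver, check that both genotypes have similar fractions of OPCs labeled, and compare the CC1-positive share of YFP-positive cells.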